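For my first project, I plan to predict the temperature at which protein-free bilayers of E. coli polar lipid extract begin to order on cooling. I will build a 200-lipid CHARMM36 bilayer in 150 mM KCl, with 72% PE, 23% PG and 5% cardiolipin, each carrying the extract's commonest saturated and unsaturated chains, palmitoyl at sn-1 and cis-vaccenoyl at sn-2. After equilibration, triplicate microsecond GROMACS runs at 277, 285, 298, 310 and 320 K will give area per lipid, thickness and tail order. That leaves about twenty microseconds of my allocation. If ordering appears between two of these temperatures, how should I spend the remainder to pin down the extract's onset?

A drop in area per lipid, with rising thickness and tail order, would tell me that these particular 200 lipids packed together within a microsecond. Before narrowing the temperature interval, I need to know whether that packing would belong to the extract or to my simplification of it.

My headgroup proportions are reasonable, but chains strongly control melting, and I have given every lipid the same pair. The real extract also contains palmitoleoyl and cyclopropane chains, along with species carrying two unsaturated chains. These generally pack less well, and the mixture orders over a broad range, beginning with its highest-melting components. My uniform bilayer should behave more like POPE/POPG, with a fairly sharp transition that I would guess lies around room temperature. It could therefore order convincingly within my range simply because of the chains I chose, although results differ between labs on whether keeping only the commonest chains makes a bilayer too ordered. Changing one chain can shift a lipid's melting point by tens of kelvin, so the mismatch could easily rival my 8 to 13 K spacing. Extra temperatures would never expose it.

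A run that stays fluid is ambiguous too, since a bilayer can remain supercooled for longer than a microsecond. All three replicates could agree just because none nucleated. Finite size and force-field error add further offsets, although those should partly cancel in a comparison between two compositions.

Refining the original bracket thus carries a substantial risk of giving me a precise temperature for the wrong membrane. I will spend the remainder on a bilayer rebuilt with the extract's full reported chain distribution, including cyclopropane species, and use that composition from the outset if the first runs have not begun. Five temperatures, spanning the original bracket and extending below it, with two runs of two microseconds each, will use the twenty microseconds. At each temperature I will start one run fluid and the other partly ordered, so that disagreement reveals trapping. I will report the onset as a model-dependent range.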